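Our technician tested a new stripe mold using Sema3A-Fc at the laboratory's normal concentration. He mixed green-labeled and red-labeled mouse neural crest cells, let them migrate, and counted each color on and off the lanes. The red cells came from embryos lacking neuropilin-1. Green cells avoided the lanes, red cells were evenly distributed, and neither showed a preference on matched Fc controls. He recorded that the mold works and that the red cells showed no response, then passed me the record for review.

Most people would take the green cells' avoidance as evidence of a working coating and accept the red cells' even spread at face value. In this case, that is the right reading.

It can mislead when the evenly spread population is equipped to detect the cue and might stop on it. Stopping may require more protein than repulsion, so one would then test about fivefold higher before calling those cells unresponsive. These red cells, however, lack neuropilin-1, the binding receptor through which Sema3A guides neural crest cells. They are the negative control, and their distribution is what loss of that receptor predicts. A heavier coating would not restore it, so another dose is unnecessary for this check.

I would finish the record in the normal way. He should convert the counts to densities using the lane areas and list D_on/(D_on + D_off) for each color. With green cells below 0.5, and red cells and Fc controls close to 0.5, the mold can enter routine use at the current concentration.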